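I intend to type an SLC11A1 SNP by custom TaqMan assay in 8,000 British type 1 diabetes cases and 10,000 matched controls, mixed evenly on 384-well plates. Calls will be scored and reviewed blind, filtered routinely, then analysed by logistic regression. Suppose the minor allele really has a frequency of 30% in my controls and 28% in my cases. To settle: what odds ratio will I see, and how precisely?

I can get the expected effect directly from the frequencies. The odds of the minor allele are 0.28/0.72 in cases and 0.30/0.70 in controls, giving a ratio of 0.907. With genotypes near Hardy-Weinberg proportions, additive logistic regression will give essentially the same value per allele.

For precision, I expect 4,480 minor and 11,520 major alleles in cases, and 6,000 and 14,000 in controls. Summing the reciprocals and taking the square root gives a standard error of about 0.023 on a log odds ratio of −0.097.

With only a two-point difference, I should ask whether genotyping errors could distort it. Mixing cases and controls on each plate and scoring blind means that plate effects and calling habits fall on both groups alike. Even if 1% of alleles were randomly miscalled, which would be poor for a working TaqMan assay, the difference would shrink only from 2.00 to 1.96 points. That barely moves the odds ratio.

Errors could still differ between groups if their DNA differed in quality and one genotype failed preferentially. To shift the frequency by one point, though, I would need to lose roughly a tenth of the heterozygotes in just one group. That should be conspicuous in call rates, cluster plots and Hardy-Weinberg checks, and is unlikely to survive routine filtering. Ordinary losses of a few percent of samples would widen the interval only slightly.

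I should therefore see an odds ratio of about 0.91 per minor allele, with a 95% confidence interval of about 0.87 to 0.95. The expected z is about 4.15, corresponding to P near 0.00003. Sampling will move my estimate, usually within that same range, and I have about 99% power at a two-sided 5% level, although I would probably fall short of genome-wide significance.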